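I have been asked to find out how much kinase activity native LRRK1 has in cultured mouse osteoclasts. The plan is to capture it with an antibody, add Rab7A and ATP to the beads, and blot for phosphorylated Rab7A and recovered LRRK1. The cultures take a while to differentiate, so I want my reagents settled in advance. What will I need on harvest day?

Most people would reach for 1% Triton X-100 and trust a good LRRK1 band. But with GFP-LRRK1 from HEK293 cells, Triton yields less activity than 0.3% CHAPS while recovering similar amounts of protein, so the band gives no warning. Whether native osteoclast LRRK1 suffers likewise is not established. Still, changing detergent costs me little, and endogenous LRRK1 is active after CHAPS lysis. I will lyse the osteoclasts in 0.3% (w/v) CHAPS with phosphatase inhibitors and make all my washes without Triton.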